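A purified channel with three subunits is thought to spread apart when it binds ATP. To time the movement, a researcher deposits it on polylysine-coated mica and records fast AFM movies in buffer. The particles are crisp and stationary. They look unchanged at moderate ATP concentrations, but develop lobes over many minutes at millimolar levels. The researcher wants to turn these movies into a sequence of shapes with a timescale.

The telling detail is that a channel on polylysine needs both minutes and a very high dose.

Each frame records the protein's shape on its support, displaced by movement and overlaid with noise:

image(t) = shifted and rotated shape(t, surface) + noise.

Polylysine suppresses shifts and rotations, but may also change the shape term by restraining subunits or sequestering ATP. Seconds can become minutes, and no processing undoes that. Movement, however, can be removed by alignment, and averaging N particles divides independent noise by √N. Ten particles therefore give about threefold less noise, provided they are at the same stage. It follows that you should attach weakly, trigger all particles together, and average at matched times.

1. Treat freshly cleaved, uncoated mica with 1 M KCl in 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. Rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Leave out calcium, which can suppress wide separation.
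3. Adsorb protein for about 30 minutes and rinse gently, leaving at least ten separated particles per field.
4. Add 200 µM caged ATP in the dark, having calibrated the photolysis yield.
5. Record a baseline at two frames per second, then uncage while scanning.
6. Locate, align and average about ten particles per time point. Inspect individuals too, and neither impose symmetry nor select for lobes.
7. Confirm that UV alone does nothing, washout reverses the change, and each receptor's lobes travel together.
8. Compare with a supported bilayer, and switch to it if particles detach or need lipids.

The evidence comes from P2X4 and does not separate the surface from pH or ATP delivery, so compare surfaces with both held constant. Spreading lobes alone do not prove that the pore dilates.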